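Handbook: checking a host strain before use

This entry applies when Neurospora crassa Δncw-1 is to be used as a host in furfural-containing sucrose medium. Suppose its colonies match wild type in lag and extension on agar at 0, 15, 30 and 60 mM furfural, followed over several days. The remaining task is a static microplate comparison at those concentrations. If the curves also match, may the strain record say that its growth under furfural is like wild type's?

Yes. A normal microplate result misleads when it is the only evidence used to dismiss a strain, since some N. crassa deletions look unaffected in liquid and are furfural-sensitive on agar. Here the colonies match wild type across the dose range and over enough time to show extension after recovery. There is no agar defect for the wells to miss, so run and interpret the comparison in the ordinary way.

1. Prepare conidia of Δncw-1 and wild type from cultures of the same age, and count both suspensions. Unequal inocula can look like differences in lag.

2. Fill triplicate wells for each strain at each of the four concentrations. One suitable recipe is 200 µl of Vogel's medium with 1.5% sucrose and 2 × 10^6 conidia/ml. Put both strains on the same plate so that they share incubation conditions.

3. Include uninoculated wells at every furfural concentration. These let you subtract the background belonging to each medium.

4. Incubate unshaken at 34 °C and read at 490 nm every 15 minutes for 20 hours. Frequent readings preserve a delay that a single endpoint could conceal.

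5. Record lag and final growth separately. Compare each strain's treated wells with its own untreated wells, then compare the two strains' responses. This separates a response to furfural from a general difference in vigour.

6. Repeat with fresh conidia, so that the entry does not rest on one preparation.

7. Write down the medium, doses and measures alongside the result. The entry concerns growth under these conditions, and later users need to know what it covers.

If the curves agree within ordinary replicate variation, accept that reading. No further agar run or higher dose is needed for this question. Record that Δncw-1 grows like wild type under furfural in both formats, and release it for use as the host.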